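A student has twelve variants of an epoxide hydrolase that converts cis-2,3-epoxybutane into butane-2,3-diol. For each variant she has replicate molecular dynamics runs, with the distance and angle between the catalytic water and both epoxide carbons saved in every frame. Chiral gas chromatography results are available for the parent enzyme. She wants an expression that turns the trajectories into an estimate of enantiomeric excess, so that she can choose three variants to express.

Begin with how the product forms. Attack at one carbon gives the (R,R)-diol, and attack at the other gives the (S,S)-diol. Each rate is the probability P of reaching a near-attack conformation multiplied by the rate constant k for reacting from it:

v(RR)/v(SS) = [P(RR)/P(SS)] × [k(RR)/k(SS)].

Simulation supplies only the first factor. The second can be far from one when the reacting carbons carry bulky or conjugating groups, whose clashes and orbital alignment become decisive near the transition state. Such substrates need both transition states calculated in a large quantum chemical cluster model.

Here each carbon carries only a methyl group and a hydrogen. Neither is bulky or offers a ring to conjugate with, so setting the second factor to one is a reasonable screening approximation. Since P is proportional to the number N of qualifying frames, it follows that

ee ≈ [N(RR) − N(SS)]/[N(RR) + N(SS)].

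The student should count with identical cutoffs at both carbons, check agreement among replicates and with the parent's measured value, and express her top three variants.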